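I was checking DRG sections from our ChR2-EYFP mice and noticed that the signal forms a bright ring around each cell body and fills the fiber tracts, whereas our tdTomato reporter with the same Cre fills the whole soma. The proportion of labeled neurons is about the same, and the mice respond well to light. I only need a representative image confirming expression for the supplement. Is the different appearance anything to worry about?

No, that is exactly how they should look. ChR2-EYFP is a membrane protein, so it outlines the soma and lights up axons, which have a lot of membrane for their volume. tdTomato is soluble and fills the cell. With similar labeling proportions and good responses to light, you can go ahead and make the figure.

1. Choose a typical section containing labeled neurons, some unlabeled neighbors and a stretch of fiber tract.
2. Take a single confocal plane at 20x, with a 40x inset if you want to show the rings. A thick projection tends to blur them into the surrounding fibers.
3. Set the exposure so that the cell outlines are clear with minimal saturation in the brighter tracts. Native EYFP is usually sufficient, although an anti-GFP antibody will boost it if needed.
4. Include a scale bar, and a NeuN or fluorescent Nissl counterstain if convenient, so readers can see that each ring surrounds a neuron.

For the legend, something like "ChR2-EYFP fluorescence in a lumbar DRG section, showing the expected localization to somatic membranes and axons" is all you need.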